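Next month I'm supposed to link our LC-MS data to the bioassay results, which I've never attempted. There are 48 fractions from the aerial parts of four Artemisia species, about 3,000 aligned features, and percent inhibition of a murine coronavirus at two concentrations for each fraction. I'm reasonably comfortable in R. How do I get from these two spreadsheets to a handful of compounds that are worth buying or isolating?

I'd collapse the features into compounds, rank them by correlation with activity, and inspect the best twenty by hand. With 48 fractions, the statistics will give you a shortlist that then needs testing.

1. Clean the feature table. Drop features below about five times the blank or with a CV above 30% in pooled QCs, if you have them. Keep rare features, since an active may occupy only two fractions.
2. Group isotopes, adducts and fragments by retention time and correlation, using CAMERA or RAMClustR. Avoid total signal normalisation, because fractions really do differ, but make sure abundances reflect the amounts assayed.
3. Plot the inhibition data and use the concentration with fewer values near 0 or 100%, keeping the other as a check. Get matching viability data if you lack it, because Artemisia sesquiterpene lactones are often cytotoxic.
4. Look for pheophorbide A (late eluting, [M+H]+ 593.276). Traces of this common chlorophyll breakdown product can inactivate enveloped viruses, even with dark incubation, making compounds in the same fractions look active. That may not hold in your assay, so if it's present, run a curve of the pure compound. If it's potent, quantify it in each fraction against the standard at 650 nm and use measured minus predicted inhibition in the steps below. Keep fractions that contain it, as they may hold other actives, and retest them more dilute if the prediction nears 100%.
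5. Correlate log abundance with inhibition using cor(), both overall and within each species. Compare Pearson and Spearman rankings, and use Benjamini-Hochberg adjusted p values as a guide.
6. Plot each leading candidate alongside activity in fraction order. Favour those that rise and fall with it, especially in several species, and demote any that are abundant in inactive fractions.
7. Annotate the survivors from MS/MS with GNPS and SIRIUS, and check LOTUS for Artemisia records. If you have no MS/MS, book time now for the most active fractions.
8. Buy five to ten, confirm their retention times and spectra against your fractions, and measure EC50 and CC50. Reserve isolation for convincing unknowns that are reasonably abundant and well resolved.

If several compounds seem to contribute, try sparse PLS in mixOmics, validating by leaving out blocks of neighbouring fractions, since neighbours share chemistry. If candidates always occur together, no model will separate them, so microfractionate the best fraction into a plate and assay the wells.

Finally, check that each confirmed compound is abundant enough to explain its fraction's activity. A tenfold shortfall suggests another active or a combined effect.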